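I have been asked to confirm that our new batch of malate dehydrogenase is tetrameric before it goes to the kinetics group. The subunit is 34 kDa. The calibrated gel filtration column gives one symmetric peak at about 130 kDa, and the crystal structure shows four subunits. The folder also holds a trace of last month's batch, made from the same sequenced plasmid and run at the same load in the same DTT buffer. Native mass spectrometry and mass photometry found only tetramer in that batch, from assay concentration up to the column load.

Dividing 130 by 34 gives 3.8, so what could stop me from writing down four? A column responds to hydrodynamic size and dilutes the sample as it runs. A compact or dissociating hexamer can therefore elute where a tetramer is expected. Agreement with a crystal structure would not rescue me if our strain carried an extra cysteine that changed the assembly. Those worries apply when the column and the database are the only evidence for the subunit count.

Here the count has already been measured independently of shape, on this exact sequence and across the concentrations we use. The column only has to show that the new batch behaves like the old one under matching conditions, and it does that well. I will do the ordinary batch check.

1. I will read the elution volume, Ve, from both traces and calculate Kav = (Ve − V0)/(Vt − V0), where V0 is the void volume and Vt is the bed volume.

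2. I will plot Kav against log mass for the standards and confirm the apparent mass of the new peak. A ratio of 3.8 is well within calibration error of four.

3. I will scale the two traces to the same height and overlay them. The peak positions should agree within the column's normal repeatability, with no new shoulder or material at the void volume.

4. I will run the usual SDS gel to check purity and confirm that the 34 kDa chain is intact.

5. If those checks pass, I will release the batch as tetrameric, recording the plasmid, load, buffer and DTT concentration and citing the earlier mass measurements.

Nothing here calls for another concentration series or more instrument time. I would reopen the question if we changed the sequence or dropped the reductant, but this batch involves neither change.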